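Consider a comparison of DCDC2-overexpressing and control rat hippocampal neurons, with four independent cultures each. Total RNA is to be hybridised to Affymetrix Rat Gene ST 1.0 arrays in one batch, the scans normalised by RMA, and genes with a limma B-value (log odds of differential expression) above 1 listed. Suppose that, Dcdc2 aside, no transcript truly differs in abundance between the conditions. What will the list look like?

RMA corrects background, puts the arrays on a common intensity distribution and summarises the probes into a log expression value for each gene. Limma then compares the groups, moderating each gene's variance with information from all the others. This matters with four cultures per group, because it stops a gene from looking convincing merely through an accidentally tiny variance.

The B-value is the natural log of the odds that a gene is differentially expressed. By default, the calculation starts from the assumption that 1% of genes differ, which gives prior log odds of about −4.6. A B-value above 1 means odds above 2.7 to 1, or a probability of about 73%. To get there, the data must favour a real difference by roughly 270-fold.

With about 27,000 genes tested, one might expect chance alone to fill the list. That would happen with an unadjusted P below 0.05, which would admit roughly 1,350 unchanged genes. B above 1 is far stricter, typically requiring a P-value of roughly 0.0001 or less in an experiment this size. Moreover, limma estimates the size of real effects from the most extreme genes. When these look like noise, B-values stay low throughout. Independent cultures and a single hybridisation batch leave no evident systematic difference to inflate them.

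The list should therefore be empty or very short. Dcdc2 should rank first if it is strongly overexpressed and the probes cover the introduced sequence, although a lone changed gene is not guaranteed to clear this cutoff. Almost every other gene will have a negative B-value. At most, a few may cross the threshold by chance, with no shared biology and no tendency to reappear in a repeat experiment.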